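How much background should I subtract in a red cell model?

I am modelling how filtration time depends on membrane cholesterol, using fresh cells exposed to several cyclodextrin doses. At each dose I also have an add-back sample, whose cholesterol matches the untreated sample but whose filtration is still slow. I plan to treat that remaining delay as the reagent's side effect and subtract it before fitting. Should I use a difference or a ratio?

Use neither yet. Both assume that add-back reversed everything cholesterol does. Red cells can regain all their cholesterol without rebuilding the cholesterol-rich domains on their curved rim, so your correction could erase the very effect you are modelling.

Test the assumption on fresh untreated, depleted and add-back cells from each donor. Refrigerated leftovers lose domains.

1. Decide on acceptable deviations from the scatter among untreated replicates, as there is no established threshold.
2. Confirm in washed-cell lipid extracts that cholesterol falls and returns without overshooting.
3. Dilute the cholesterol-binding probe mCherry-D4 in medium containing 1 mg/mL albumin, and pellet aggregates at 20,000 g for 10 minutes. Filipin would deform the cells.
4. Incubate suspended live cells with 0.55 µM probe at 20 °C for 25 minutes, and rinse gently.
5. Give them four minutes on poly-L-lysine, change the medium, let them spread for four more, and image confocally at once. Match temperature and timing throughout.
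6. Mark the central domains in a second attached sample using 0.75 µM BODIPY-sphingomyelin for 15 minutes.
7. Tally domains per visible face by location, and calculate rim fraction = rim / (rim + centre). Intensity will not do, since the probe also binds outside domains. Verify locations on unspread cells in uncoated chambers.

Only consider subtraction at doses where content, counts and rim fraction all recover. Where just content and central domains return, say so and leave the delay unassigned. If haemolysis, volume and shape are normal, model those samples as a separate state with restored amount and altered organization. A biconcave outline, recovered osmotic resistance or better calcium would not make them fully rescued.

Keep the model tentative. Support is limited to one regimen, room temperature and 1.2 µm filters, and yours might restore the rim. Domains are scarcer at 37 °C, their mechanical role is unproven, and probe effects on position remain possible.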